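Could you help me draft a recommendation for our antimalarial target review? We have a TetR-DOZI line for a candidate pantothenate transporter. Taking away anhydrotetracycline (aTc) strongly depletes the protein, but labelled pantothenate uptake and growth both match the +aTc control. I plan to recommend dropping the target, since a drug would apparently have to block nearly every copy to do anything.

Hold the recommendation until you know how your control compares with unmodified parasites. Your argument assumes that aTc restores normal transport. If the engineered protein is already scarce or faulty, you may have compared two defective cultures.

1. Measure initial pantothenate uptake per cell in stage-matched parent and engineered parasites, each with and without aTc.

2. Divide the engineered +aTc rate by the parental +aTc rate to get B. This is the number your decision lacks.

3. Divide the engineered −aTc rate by its +aTc rate to get W. If the parent does not respond to aTc, B × W gives the share of normal uptake left. Put all three in the review, with confidence intervals.

4. If B is low, withdraw the claim that most copies are spare, and look for the cause using independent clones and a tag-only line. If both ratios are near one, residual protein may suffice, or the candidate may be redundant or uninvolved.

5. Settle its role with a knockout, inducible if needed. Include growth at physiological nutrient levels, since rich medium can conceal a serious uptake defect.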